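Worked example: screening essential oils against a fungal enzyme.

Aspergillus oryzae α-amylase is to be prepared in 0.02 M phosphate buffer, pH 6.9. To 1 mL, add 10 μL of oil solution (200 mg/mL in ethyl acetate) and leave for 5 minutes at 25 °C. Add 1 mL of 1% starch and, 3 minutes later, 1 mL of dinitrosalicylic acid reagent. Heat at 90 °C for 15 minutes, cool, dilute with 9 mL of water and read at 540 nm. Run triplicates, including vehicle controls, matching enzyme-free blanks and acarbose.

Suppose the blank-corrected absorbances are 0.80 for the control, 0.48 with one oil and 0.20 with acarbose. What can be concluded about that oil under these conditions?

Dinitrosalicylic acid reports the reducing sugar released from starch, so blank-corrected absorbance measures amylase activity over the 3 minutes.

Could the ethyl acetate distort the comparison? It makes up about 1% of the preincubation, 0.5% of the reaction and less than 0.1% of the solution read, and it does not absorb at 540 nm. To shift the pH it would have to hydrolyse to acetic acid, which is negligible over 8 minutes at pH 6.9 and 25 °C, well within the buffer's capacity. The vehicle control also contains the solvent, so it cannot explain the difference. Any colour from the oil is subtracted by its matching blank.

Inhibition by the oil is (0.80 − 0.48)/0.80 × 100 = 40%, and by acarbose it is (0.80 − 0.20)/0.80 × 100 = 75%. The dose is 2 mg of oil in about 2 mL of reaction.

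Under these conditions, the oil at about 1 mg/mL inhibits A. oryzae α-amylase by 40%, compared with 75% for acarbose at the concentration used.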